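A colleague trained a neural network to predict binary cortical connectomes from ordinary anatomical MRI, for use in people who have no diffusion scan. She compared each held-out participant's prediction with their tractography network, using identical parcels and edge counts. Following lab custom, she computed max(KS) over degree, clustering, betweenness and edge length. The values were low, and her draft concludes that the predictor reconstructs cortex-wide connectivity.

The conclusion needs evidence that this score cannot supply. However a network was produced, max(KS) compares distributions without checking which regions are joined. It notices wrong short edges fairly well, probably because they break triangles and alter clustering. Wrong long edges of the right length disturb it less, even though they do more to change the hubs. A predictor that learned little beyond connecting neighbours could score well.

The revision should lead with a table for edges under 30 mm, between 30 and 90 mm, and over 90 mm. Each row needs recovery, meaning correctly predicted edges divided by tractography edges, and the share of predictions that are false. Pooled recovery would let plentiful short edges conceal failure in the last row.

She should next report the rank correlation between predicted and measured degree, and run a distance-only model through the same evaluation. Pairs of real participants, at her parcellation and density, provide the benchmark. If the predictor reaches their max(KS) range but misses their degree correlations, the draft should claim only realistic network statistics.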